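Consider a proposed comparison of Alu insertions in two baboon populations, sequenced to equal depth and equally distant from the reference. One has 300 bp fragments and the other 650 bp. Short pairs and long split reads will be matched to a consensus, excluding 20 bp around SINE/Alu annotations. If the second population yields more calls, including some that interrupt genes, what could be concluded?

Model answer: Reference bias is an unlikely explanation, since the populations are equally diverged from it.

The groups do differ in how far their measurements reach, while sharing a filter of fixed width and narrow membership. Longer reach can carry more background past such a filter, and unlisted relatives of the target pass it in either group.

In humans, ordinary pairs touching reference Alus create false insertions up to roughly a fragment length away. Loci of 7SL RNA, Alu's progenitor, create others, being annotated separately as srpRNA. Baboons probably behave alike. The surplus might therefore reflect the library, and the gene interruptions might not exist, so neither finding is yet established.

Plot calls by distance to both annotations, for each library and evidence type, looking for a nearby excess. Provisionally exclude all calls within 200 bp of 7SLRNA, and pair-only calls within one fragment length of Alus. For a fair comparison, use the longer library's upper percentile in both populations. Confirm gene interruptions by PCR, and see whether the difference persists among uniquely anchored long split-read calls, which should need the 7SL mask but not the wide Alu one.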